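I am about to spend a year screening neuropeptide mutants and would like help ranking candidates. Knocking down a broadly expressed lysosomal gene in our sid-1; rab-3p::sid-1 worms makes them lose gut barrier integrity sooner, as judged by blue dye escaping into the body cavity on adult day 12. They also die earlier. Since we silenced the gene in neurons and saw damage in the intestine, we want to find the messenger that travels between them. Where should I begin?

Begin by testing whether a messenger is needed. The *rab-3* promoter can become active in the gut about five days into adulthood. By day 12, you may have been silencing your gene for a week in the very cells that fail.

The most informative experiment is to put an intestinal fluorescent reporter into your strain, feed RNAi against it on your usual schedule, and measure it through day 12. Compare with empty vector, RNAi-competent worms and unrescued *sid-1* mutants, and follow a neuronal reporter too. Add promoter imaging on days 1, 5, 10 and 12, with nontransgenic worms for autofluorescence, plus *elt-2*, *bli-3* and *unc-112* RNAi. Those last checks can miss faint or late activity.

Next, score dye escape and survival after target knockdown in *nhx-2p::rde-1* rescued animals and unrescued mutants. The unrescued animals should be unaffected, though that cannot exclude expression from a transgene they lack.

Launch the screen if silencing remains neuronal or confirmed intestinal knockdown does nothing. If intestinal knockdown copies your phenotype, postpone it until you have independent evidence for neurons. This age-related expression is documented in only a few lines, so your own measurements should decide.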